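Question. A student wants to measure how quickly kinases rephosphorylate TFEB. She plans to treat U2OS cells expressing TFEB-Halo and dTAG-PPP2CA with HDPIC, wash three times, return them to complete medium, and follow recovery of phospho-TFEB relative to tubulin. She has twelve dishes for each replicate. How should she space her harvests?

Model answer. A recovery experiment assumes that we know what the pretreatment took away. A reagent that binds a protein may remove the protein itself, in which case recovery reflects replacement.

That applies here. HDPIC, a chloroalkane, lowers TFEB-Halo with increasing dose without detectable dephosphorylation, possibly because covalent labelling destabilises the fusion. Any returning phospho-signal could reflect fresh synthesis, making the kinases seem slower than they are. No spacing of harvests would correct this.

She should first move to bromoTAG-tagged TFEB and the non-covalent bridge BDPIC, through which the same phosphatase acts rapidly. Using 100 nM for two hours, she should confirm a shift with active PPP2CA but none with H118Q or dTAG alone, and check total TFEB against tubulin. Mobility should recover almost completely within an hour of washout and fully by four hours, so she can harvest treated and vehicle dishes at 0, 10, 20, 40, 60 and 240 minutes, plotting phospho-signal divided by total TFEB.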